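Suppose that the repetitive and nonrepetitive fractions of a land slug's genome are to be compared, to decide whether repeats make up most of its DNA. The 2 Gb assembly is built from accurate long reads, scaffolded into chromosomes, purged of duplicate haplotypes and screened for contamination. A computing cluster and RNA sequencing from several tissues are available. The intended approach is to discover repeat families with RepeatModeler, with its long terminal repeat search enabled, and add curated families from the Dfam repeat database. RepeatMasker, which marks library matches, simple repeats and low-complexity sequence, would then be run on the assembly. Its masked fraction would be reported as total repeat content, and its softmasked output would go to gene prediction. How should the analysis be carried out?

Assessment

For repeats to make up most of this assembly, they must exceed 1 Gb, and each percentage point is 20 Mb, so only errors of tens of megabases matter. Retained haplotypes and contaminants could reach that size, but you have already dealt with both.

RepeatModeler's main search samples roughly 400 Mb, a fifth of your genome. A dispersed family with 500 copies would appear about a hundred times and should be found. A family with ten copies might escape, but even a thousand such families, at 1 kb per copy, total only 10 Mb. In the other direction, ordinary gene families can slip into the library. Two thousand genes with 1.5 kb of coding sequence each would add just 3 Mb, and softmasking leaves them available to prediction supported by your RNA data. Neither effect should change your answer.

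Satellite DNA is potentially much larger. RepeatMasker's simple-repeat search handles short motifs, while tandem units of hundreds or thousands of bases generally need a library match. RepeatModeler is designed for interspersed elements and recovers satellites unevenly, its long terminal repeat search does not target them, and satellites evolve too quickly for other species' Dfam entries to help much. Accurate long reads, meanwhile, often assemble these arrays. If satellites occupied 10% of your assembly and half were missed, you would count 100 Mb as nonrepetitive, turning a true 53% into 48%. Those figures are illustrative, and a masked fraction of 65% would settle the majority question anyway, but your reported total could still be several points low.

Run your pipeline with one addition, a library-independent search of the whole assembly using Tandem Repeats Finder with periods up to 2,000 bases. Merge its intervals with RepeatMasker's so that each base counts once, and use that union for softmasking and as your detectable repeat content. I am fairly confident this closes the largest readily fixable gap, though only the run will show how much satellite your slug carries.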